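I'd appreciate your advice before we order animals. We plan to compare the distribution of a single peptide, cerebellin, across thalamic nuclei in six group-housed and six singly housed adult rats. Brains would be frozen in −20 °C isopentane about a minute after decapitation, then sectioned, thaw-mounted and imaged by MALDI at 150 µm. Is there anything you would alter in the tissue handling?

Your handling suits this target. With rat peptide imaging, I always look first at which molecules are wanted, because freezing and thaw-mounting serves some of them badly. Many intact enkephalins, dynorphins and tachykinins come out two to six times weaker than in brain heated to 95 °C before freezing, and nociceptin does not show up. For any of those I would send you to find a heat stabilizer.

You are measuring only cerebellin, which gives about the same signal in rat brain with either preparation. Heating would offer you no useful gain, and it can slightly compress or dry the tissue and leave small voids.

Keep the interval from decapitation to freezing consistent, and store the brains at −80 °C. Cut matching thalamic levels, place sections from both housing conditions on each slide, and coat them with matrix together. Then outline the nuclei and compare their cerebellin intensities, treating each rat as one replicate.

Go ahead with isopentane freezing and thaw-mounting for all twelve animals.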